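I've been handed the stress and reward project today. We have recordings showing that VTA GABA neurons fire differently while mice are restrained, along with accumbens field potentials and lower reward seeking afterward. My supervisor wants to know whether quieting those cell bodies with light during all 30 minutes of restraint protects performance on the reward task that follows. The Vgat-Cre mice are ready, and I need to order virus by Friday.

The usual move is to buy Arch for its large currents and confirm it with short pulses, but neither establishes lasting inhibition in an awake animal. In these neurons eArch3.0 can wane within a minute. I could leave most of restraint barely inhibited and wrongly report no protection. I'll order eNpHR3.0, which can cover the half hour.

That preference rests on little evidence, with unmatched light schedules, and findings elsewhere are mixed. I need my own check.

1. I'll inject Cre-dependent AAV5-eNpHR3.0 into both sides of the VTA, about 0.5 µL per site, then wait at least four weeks.

2. I'll deliver continuous 561 nm light at about 10 mW through 200 µm, 0.22 NA fibers. Fluorophore-only controls get identical exposure. If I reduce power to limit heating, I must recheck persistence.

3. In optrode pilots, I'll give one-second pulses ten seconds apart, keeping units whose firing drop exceeds 95% of the differences from shuffled on and off bins. That only tells me which cells respond.

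4. The decisive test is 30 minutes of illumination. I'll calculate 100 × light-on activity / light-off activity in bins of seconds for the first minute, then minutes, since an overall average could conceal fading. Both conditions must involve restraint, because stress itself shifts firing.

5. I'll compare every bin with 100% using Bonferroni-corrected one-sample tests and check that suppression is about as deep late as early. A climb toward 100% means escape.

6. The reward task comes after light offset, so I'll keep recording then. Chloride loading and rebound could affect the result.

Reduced 2–7 Hz accumbens power would be supporting evidence during restraint, though I wouldn't expect it during familiar exploration. Spikes remain my main readout. If they stay down, I can start the behavioral cohort and claim sustained suppression, without claiming complete silencing.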